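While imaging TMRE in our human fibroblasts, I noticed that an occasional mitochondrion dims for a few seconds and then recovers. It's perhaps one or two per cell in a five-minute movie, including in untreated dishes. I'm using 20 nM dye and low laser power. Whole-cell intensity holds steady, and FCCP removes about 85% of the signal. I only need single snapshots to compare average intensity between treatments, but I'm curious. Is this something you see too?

That sounds like mitochondrial flickering, which is well documented in healthy cells. Individual mitochondria briefly depolarise and recover, sometimes through transient permeability transition pore openings. One or two events per cell in five minutes won't meaningfully affect your averages, and the steady whole-cell signal and strong FCCP response suggest the assay is working well.

Go ahead with your snapshots:

1. Keep loading time, temperature and acquisition settings identical, with the 20 nM dye present throughout.
2. Focus in transmitted light and capture fresh fields, since illumination can provoke flickers.
3. Subtract background, average a few dozen cells per condition, and use independent experiments as your n.

If you're curious whether light contributes, halve the frame rate and see whether events per minute fall.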